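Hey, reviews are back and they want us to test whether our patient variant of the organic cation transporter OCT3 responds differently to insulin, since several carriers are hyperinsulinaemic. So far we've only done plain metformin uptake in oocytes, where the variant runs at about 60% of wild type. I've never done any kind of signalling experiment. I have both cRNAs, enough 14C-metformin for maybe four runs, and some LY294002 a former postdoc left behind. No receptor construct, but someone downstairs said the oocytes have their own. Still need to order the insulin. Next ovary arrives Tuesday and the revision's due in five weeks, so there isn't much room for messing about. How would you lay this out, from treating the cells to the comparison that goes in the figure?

I'd run water-injected, wild-type and variant oocytes with and without insulin, using one run as a pilot and three on separate frogs. Oocytes do respond, but mainly through IGF-1 receptors and sometimes weakly. Today, order human insulin, IGF-1 and phospho-Akt and total Akt antibodies, book the extra ovaries, and request a human insulin receptor plasmid as insurance.

On Tuesday, keep collagenase treatment gentle, inject your usual cRNA amounts and allow three days in ND96. Its 2 mM K⁺ can mask an insulin response, so rinse into K⁺-free medium for treatment and uptake (98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂, 5 mM HEPES, pH 7.4). Treat ten oocytes per group with 1 µM insulin or matched vehicle for 30 minutes at room temperature with 0.1% BSA. Check the pH if the stock is acidic, and avoid overnight treatment, which triggers maturation. Run your usual uptake within its linear range with insulin still present, wash ice-cold and count singly. Small uptake volumes, around 200 µl, will stretch the label.

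In the pilot, add a 100 nM IGF-1 group and run ordinary ND96 alongside with its own controls, since OCT3 is voltage-sensitive and removing K⁺ may shift the two baselines unequally. In every run, lyse unlabelled sister oocytes with phosphatase inhibitors and blot for phospho-Akt, because unchanged uptake means little without proof of signalling. If only IGF-1 activates Akt, or neither does, coexpress the receptor (about 5 ng cRNA) and use 100 nM insulin. If Akt responds and OCT3 doesn't, even without K⁺, finish the replicates and report that, as it answers the reviewers.

Use LY294002 only if uptake changes, at 50 µM starting an hour before insulin, with matched DMSO. Include an inhibitor-only group to catch direct effects on OCT3, and confirm on the blot that the old stock works.

For the figure, subtract the matching water controls and plot absolute uptake, joining each frog's paired means. Beside it, show fold stimulation and absolute gain for each construct with confidence intervals, since a lower baseline alone can inflate the ratio. Test the genotype by insulin interaction on log-transformed means, with frog as a block. If the variant stays at the same fraction of wild type after insulin, its proportional response is the same, even though any absolute gain is smaller. Name the buffer, and note that responses without K⁺ don't establish effect sizes in patients.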